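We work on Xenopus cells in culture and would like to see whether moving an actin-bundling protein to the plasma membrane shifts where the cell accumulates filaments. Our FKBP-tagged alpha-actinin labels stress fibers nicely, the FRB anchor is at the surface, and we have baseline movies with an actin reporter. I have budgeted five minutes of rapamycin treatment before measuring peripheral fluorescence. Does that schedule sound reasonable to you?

Five minutes suits a freely diffusing protein, but yours sits on stress fibers and may stay there. You could then see no effect simply because it never arrived. Try rapamycin with a differently colored free FKBP in the same cells. If both move, your schedule is fine, and if neither moves, check the drug and anchor.

If alpha-actinin alone stays behind, temporarily remove the filaments holding it. Take baseline images, then give 1 µM rapamycin and 500 nM latrunculin A together. Check every minute, allowing around 15–20 minutes for small actin foci to form and the fusion to reach the surface. At that point, rinse three times in about three minutes with medium at culture temperature containing 1 µM rapamycin. Leave the last rinse on and film without delay, as filaments start returning within a few minutes.

Compare peripheral and central actin with a dish handled identically without rapamycin. Your conclusion will concern where actin accumulates during recovery. I am borrowing these conditions from the formin DAAM1, so confirm both release and regrowth in your frog cells.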